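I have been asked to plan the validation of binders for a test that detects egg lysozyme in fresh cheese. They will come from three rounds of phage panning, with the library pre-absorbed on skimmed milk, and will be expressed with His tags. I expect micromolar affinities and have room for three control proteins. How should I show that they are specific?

One step here subtracts binders using a whole mixture, which invites me to cross all its ingredients off my list. But subtraction only removes clones that bind an ingredient as it is presented there. If something resembling the target is masked or differently folded, its binders might slip through and then be enriched on the target.

Milk has such an ingredient: α-lactalbumin shares lysozyme's fold. With only unrelated controls, I could approve a clone that risks reporting egg in egg-free cheese.

Lysozyme binders can survive milk depletion and still bind α-lactalbumin as tightly as their target, so the purified bovine protein gets my first slot. I'll note its calcium state, titrate it alongside lysozyme in twofold steps from about 0.08 to 10 µM, and calculate Kd(α-lactalbumin)/Kd(lysozyme). Serum albumin and cytochrome c, at 10 µM, take the other slots. Any clone with a ratio near one is out.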